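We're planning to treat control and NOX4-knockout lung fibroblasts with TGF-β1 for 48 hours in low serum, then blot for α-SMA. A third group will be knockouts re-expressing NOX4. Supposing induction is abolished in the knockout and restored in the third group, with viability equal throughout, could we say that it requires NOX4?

Single deletions can understate a role when something else fills in. A protein-destroying drug that recruits two enzymes can similarly stay potent after losing one, probably because more drug accumulates and works through the other.

In stellate cells, NOX1 can keep basal peroxide high after NOX4 loss, with p22phox raised and its own expression flat. Reports conflict, so anyone seeing preserved activation should check for that.

But masking needs a response that survives, and yours would be gone. NOX4 loss alone is also known to impair activation in several fibroblast types. Run your three groups as planned and, given that result, report that induction requires NOX4 under these conditions.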